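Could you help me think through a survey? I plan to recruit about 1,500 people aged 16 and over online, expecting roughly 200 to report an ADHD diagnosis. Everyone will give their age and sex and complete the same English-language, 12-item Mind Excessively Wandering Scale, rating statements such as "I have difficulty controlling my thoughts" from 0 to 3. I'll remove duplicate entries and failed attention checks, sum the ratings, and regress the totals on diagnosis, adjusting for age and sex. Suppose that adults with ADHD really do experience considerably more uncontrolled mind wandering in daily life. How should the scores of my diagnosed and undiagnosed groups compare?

Your comparison depends on a given rating meaning roughly the same thing in both groups. Everyone gets the same wording, but people with a diagnosis have often practised describing their symptoms and may endorse these statements more readily. That bias would not cancel on subtraction or disappear with adjustment for age and sex. However, the items describe familiar experiences in everyday language. On a total running from 0 to 36, a shift on a few items might add roughly a point or two, whereas producing a large gap would take a substantial shift across most of them. It could alter the size of your estimate, but is unlikely to dominate a considerable real difference.

The groups will also differ from clean samples of people with and without ADHD. An online survey on this subject may attract undiagnosed people with marked symptoms, while treatment may lower some diagnosed participants' scores, and attention checks may exclude a few of the most affected. These all tend to narrow the gap. Even if a fifth of your comparison group scored just like the diagnosed group, though, you would retain about four fifths of the difference. Erasing it would require the groups to be almost alike, which is implausible under your assumption.

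Your diagnosed group should therefore score clearly higher, with some overlap between individuals, and the diagnosis coefficient should remain positive after adjustment. Assuming a standard deviation of roughly 8 points, groups of 200 and 1,300 give a standard error near 0.6, so a difference of several points will be easy to detect. Go ahead as planned, and describe the result as the difference in self-reported mind wandering associated with a reported diagnosis among your volunteers.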